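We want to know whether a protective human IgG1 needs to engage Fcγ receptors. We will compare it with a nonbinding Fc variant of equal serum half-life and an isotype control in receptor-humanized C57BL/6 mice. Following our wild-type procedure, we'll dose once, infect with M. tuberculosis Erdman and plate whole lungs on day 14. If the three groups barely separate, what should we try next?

Faster clearance of the variant is the usual suspect, but your matched half-lives dispose of that.

I would look at the procedure's move from one host to another. A line selected for particular genes brings the rest of its biology along, and the assay reports both together. Plant pathologists meet this in canola, where some genetic backgrounds inexplicably weaken a resistance gene, so that a fungus seems to defeat a defence that works well in another line.

Here the receptors are what you selected, and a different early course of infection comes with the line. Without any antibody, these mice can have lower lung burdens than wild-type animals at two weeks, with the gap largely closed by four. The reason is unknown, and colony effects haven't been excluded. A low isotype group could squeeze all three results together, tempting you to dismiss receptor engagement when it matters.

I'd move the harvest to about day 21, preferably from the outset. Give 50 μg intraperitoneally on days −1 and 10. You needn't hurry on account of anti-human IgG, which rises at four to five weeks. If you have animals to spare, check the timing in untreated mice of both strains at two, three and four weeks. Interpret the variant only once the intact antibody clearly beats the isotype control.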